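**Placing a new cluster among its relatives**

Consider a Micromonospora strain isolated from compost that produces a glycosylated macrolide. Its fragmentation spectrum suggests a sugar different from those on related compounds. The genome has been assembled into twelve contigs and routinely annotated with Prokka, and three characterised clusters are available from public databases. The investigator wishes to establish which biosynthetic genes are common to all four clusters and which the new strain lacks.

A comparison of gene content should begin with unannotated nucleotide sequence. Under default settings, Prokka gives RNA predictions priority and removes overlapping coding sequences on either strand. A single doubtful tRNA can thus eliminate a whole sugar methyltransferase from the annotation. Because antiSMASH finds genes only in records that lack them, the omission carries through to the comparison.

The assembly and each relative's DNA are therefore processed as follows:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir compost_out compost.fna`

Corresponding genes are identified by protein similarity and order. Curated names are retained, and locus tags are added afterwards by coordinates and strand. Every apparent absence is tested with tblastn and by inspecting the expected interval. Genes are then classed as present, present with an annotation conflict, disrupted, absent, or unresolved, the last applying when a contig ends too soon.

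Evidence for this failure is limited, and its frequency is unknown. Rerunning Prokka with `--cdsrnaolap` reveals whether a given cluster is affected. An annotation that is curated, or confirmed complete across the region, remains acceptable input.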